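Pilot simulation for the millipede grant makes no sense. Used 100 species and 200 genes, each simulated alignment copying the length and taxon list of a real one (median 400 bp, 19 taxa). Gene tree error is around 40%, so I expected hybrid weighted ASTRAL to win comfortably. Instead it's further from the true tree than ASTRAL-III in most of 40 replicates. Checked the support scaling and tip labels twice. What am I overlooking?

My best bet is the missing data you copied from the real loci. Hybrid weighted ASTRAL usually wins with up to about 60% of species randomly missing per gene, but can lose to ASTRAL-III around 80%, even with noisy gene trees. You're at 81%, so your result may well be real.

The mechanism is uncertain. With 19 of 100 taxa per gene and roughly random gaps, a given quartet appears in only 0.2 genes on average. Weighting helps by favouring reliable genes over unreliable ones, but most of your observed quartets get just one vote. The two programs also search differently, so you've changed more than the weights.

I'd test it in this order:

1. Score the ASTRAL-III tree and the true tree under the hybrid criterion. If either beats the tree that weighted ASTRAL returned, its search is falling short. Add rounds (-R) and supply the ASTRAL-III tree as a guide.
2. Run unweighted, support-only and length-only analyses within ASTER, the package containing weighted ASTRAL. This isolates the weighting, and if only one component hurts, you can drop it.
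3. Resimulate ten replicates with all 100 taxa, then prune the alignments to 50, 30 and 19 taxa and re-estimate the gene trees and supports. If the ranking flips as occupancy falls, sparsity is the explanation.

If weighting still loses at realistic occupancy, propose Asteroid and unweighted ASTER alongside ASTRAL-III, and benchmark weighted TREE-QMC too. Asteroid and TREE-QMC both cope well with missing taxa, whereas ASTRAL-III's own search can falter on still sparser data, which adding Asteroid's splits largely fixes. If your loci are confined to clades, include support-weighted ASTRID. Plot the paired error differences against occupancy, since that could make a good case for funding better locus recovery.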